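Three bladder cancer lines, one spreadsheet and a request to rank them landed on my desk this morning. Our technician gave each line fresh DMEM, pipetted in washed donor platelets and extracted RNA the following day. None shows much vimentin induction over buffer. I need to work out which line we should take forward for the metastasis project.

These numbers come from platelets that crossed calcium-rich medium before meeting any cells. They probably activated en route, so ranking now could mislabel responsive lines. That explanation is unproven, but I can test the remedy. For each line, I'll run an EGTA series from zero to 3.5 mM, with platelets following at once. I expect the best induction near 2 mM, about level with DMEM's calcium, and possibly almost none past 3 mM. My ranking will use each line's peak, excluding doses that disturb adhesion, resting vimentin or a TGF-β control.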